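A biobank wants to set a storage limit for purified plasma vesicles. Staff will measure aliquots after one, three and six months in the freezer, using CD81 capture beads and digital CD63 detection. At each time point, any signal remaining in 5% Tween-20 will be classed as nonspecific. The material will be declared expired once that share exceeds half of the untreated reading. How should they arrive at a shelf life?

**Could this rule condemn good material?**

Yes. Tween-20 can increase real vesicle signal, so even fresh aliquots could fail.

**What should staff check first?**

Because the evidence covers only one plasma standard, they should compare their own untreated, detergent-treated and sonicated aliquots, with detergent matched in samples, blanks and calibrators. About 20 minutes of cooled sonication can leave almost no signal.

**What should determine expiry?**

They should track untreated signal over time, without equating it with intactness, against a control that reads near blank while both antigens remain individually detectable.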